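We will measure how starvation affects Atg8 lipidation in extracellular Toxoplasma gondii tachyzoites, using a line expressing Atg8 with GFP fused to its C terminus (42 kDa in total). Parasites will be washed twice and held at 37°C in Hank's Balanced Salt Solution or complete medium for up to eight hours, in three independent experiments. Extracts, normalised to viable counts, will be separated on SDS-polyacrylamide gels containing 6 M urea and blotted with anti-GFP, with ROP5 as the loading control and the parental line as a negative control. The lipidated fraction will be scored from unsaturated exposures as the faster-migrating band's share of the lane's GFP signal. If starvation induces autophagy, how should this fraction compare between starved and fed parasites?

The true lipidated fraction of the GFP signal should be essentially zero in both starved and fed parasites, even if starvation induces autophagy. This construct cannot report lipidation.

Atg8 is joined to phosphatidylethanolamine through the free carboxyl group of its C-terminal glycine. In Toxoplasma that glycine is normally already exposed, and fusing GFP to it blocks conjugation. If Atg4 cuts off the GFP, the released Atg8 can be lipidated, but it is then invisible to anti-GFP.

A faster band would therefore be free GFP, at about 27 kDa, or another breakdown product. Its share might change with starvation, but that would reflect proteolysis. The parental line and ROP5 controls cannot expose this mistake, because the band really does come from the fusion.

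We should instead use N-terminally tagged GFP-Atg8, with a terminal glycine-to-alanine mutant to confirm the identity of the shifted band, or blot native Atg8 with a specific antibody. With either approach, induction should raise the lipidated fraction in starved parasites above the basal level in fed ones.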